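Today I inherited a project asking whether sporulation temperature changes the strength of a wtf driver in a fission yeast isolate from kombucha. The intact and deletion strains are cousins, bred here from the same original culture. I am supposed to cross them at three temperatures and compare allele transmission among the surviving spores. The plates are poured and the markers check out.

Transmission depends on every antidote a spore inherits, including those encoded at other loci. Even cousins can differ there, because gene conversion in a routine cross can make a paralog into a suppressor. That could flatten my whole temperature series. Before mating, I will Sanger-sequence the driver's nearest paralogs in both strains, antidote-only genes first, amplifying whole genes from unique flanks. I will compare them with the original isolate and the driver for copied tracts and repeat changes. The risk is unquantified, so any suspect needs testing by crosses with and without it.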